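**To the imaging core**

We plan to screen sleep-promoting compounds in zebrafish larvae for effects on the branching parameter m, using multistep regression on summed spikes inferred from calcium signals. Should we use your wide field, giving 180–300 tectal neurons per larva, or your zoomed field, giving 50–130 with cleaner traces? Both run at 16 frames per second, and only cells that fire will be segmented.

**Reply**

Slower scanning is the common objection to wide fields, but these rates are equal. Your treatments could, however, change how many units enter the calculation, and a score sensitive to that will reward or punish them for it. In brain imaging, one smoothing method can outscore another simply because it averages fewer voxels.

Here, a compound that leaves fewer cells to segment could look like a hit for lowering m, especially in the zoomed field.

Take the wide field. With a fixed subset of neurons summed into slow frames, this regression underestimates m, severely below roughly 100 in simulations. Even then, don't simply keep every cell. Plot m against random subset size for each larva. Blind to compound, select one count where the curves flatten, provisionally 125 or above, and average repeated draws of that size.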